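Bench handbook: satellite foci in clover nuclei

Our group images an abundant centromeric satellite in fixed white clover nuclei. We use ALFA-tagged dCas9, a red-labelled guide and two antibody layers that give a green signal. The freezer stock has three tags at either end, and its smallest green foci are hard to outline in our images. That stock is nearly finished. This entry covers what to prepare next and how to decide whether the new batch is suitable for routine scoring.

1. **Make the replacement with six tags at either end.** Arrange it as six ALFA tags, dCas9, six ALFA tags and a histidine tag. Two-layer signal is nearly proportional to copy number from three to twelve, so remaking the old stock would waste about half the attainable brightness.

2. **Do not extend to twelve at either end.** That protein gives fainter labelling and more background. Totals between twelve and twenty-four are untested.

3. **Place five-residue glycine-serine linkers between copies.** They match the established construct, but add no measurable signal and cannot stand in for tags.

4. **Bind complexes containing Atto550 tracrRNA.** Wash, post-fix and block as for standard CRISPR-FISH. The red dye reports bound complex independently of the antibodies.

5. **Add minibody at 1:500 in 1% BSA/PBS.** Incubate for one hour at 37°C in a humid chamber to prevent drying. This anti-ALFA nanobody carries rabbit Fc, which recruits the secondary antibody. Directly labelled nanobody offers no obvious gain with up to six tags.

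6. **Wash and add the secondary antibody.** Remove free minibody with three five-minute PBS washes, then use Alexa 488 anti-rabbit at 1:100 for one hour at 37°C. Wash again, dehydrate, air-dry and mount with DAPI.

7. **Titrate both antibodies against a no-guide slide.** These dilutions work but are not known to be ideal.

8. **Compare batches at equal protein concentration.** Check that green overlaps red, then score 25 to 50 nuclei each as (green foci − green background) / (red foci − red background). Take background from inside the nucleus, avoiding foci. Dividing by red offsets slide variation.

9. **Review absolute brightness and background before accepting the batch.** A good ratio can mask weak DNA binding. The expected doubling rests on narrow evidence from one plant centromere repeat, so verify it in clover and do not assume it for single-copy or live-cell work.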